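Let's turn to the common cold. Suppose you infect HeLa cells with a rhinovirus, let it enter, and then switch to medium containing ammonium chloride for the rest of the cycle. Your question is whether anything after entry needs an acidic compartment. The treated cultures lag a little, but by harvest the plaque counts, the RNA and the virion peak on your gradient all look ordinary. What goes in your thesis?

You may want to say that the drug was there for every step, so every step was tested. But that very dose, first given while the virus is multiplying exponentially, can knock down all three readouts. Their agreement doesn't protect you, because they all came from one schedule. We don't know how widespread this is, or whether it reflects cells adapting to long exposure or injury from an abrupt pH change. So you check, by moving the moment of addition.

Draw your own synchronized, one-cycle curve and find the steep part. Now set up parallel dishes. One gets drug right after adsorption, one just before the steep part, one in the middle, one at the top and one on the plateau. Crowd those times together, because a sixth of a cycle can separate a large effect from none. Change the medium on controls too, take a sample at each addition, and finish all the dishes at the same hour.

Divide treated by control and take the base-ten logarithm, for both titer and RNA. Minus two means a hundredfold drop. If you end up below the sample taken at addition, you have also lost existing material.

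And your lag? Bind virus in the cold, warm it briefly with drug, and wash. That tests for slowed entry.

Suppose you find a vulnerable time. Run gradients for empty and full capsids, gels for maturation cleavage, and double-stranded RNA staining for replication sites. Measure viral translation and include a replication inhibitor for comparison, because less protein means fewer labeled capsids, while faulty assembly can drag RNA down.

Finally, repeat the timing with bafilomycin and measure vesicle pH in that window. If acidity returns only under prolonged treatment, that favors adaptation. Your thesis gets to say "dispensable" only when the vesicles really were neutralized and no addition time mattered.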